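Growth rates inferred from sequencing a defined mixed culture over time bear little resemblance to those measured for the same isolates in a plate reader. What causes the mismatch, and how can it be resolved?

The likeliest cause is that sequencing measures proportions, so a growing strain appears to decline whenever others outpace it. Multiply each proportion by total abundance from flow cytometry, qPCR or a spike-in, then fit log abundance over the exponential phase. Without totals, compare log-ratio slopes with differences between monoculture rates. If your rates came from a log-ratio Lotka-Volterra fit, which assumes a constant total, large density changes may distort even those differences, so check by refitting on absolute abundances.

If disagreement remains, check the measurements. Aeration and lag differ between wells and flasks, poor blank subtraction distorts OD rates, and sparse sampling can miss exponential growth. Grow isolates and mixture side by side from matched precultures, collecting at least five exponential timepoints. Constant copy number and extraction biases cancel from log-ratio slopes.

Any surviving difference probably reflects competition, cross-feeding or inhibition, especially if it appears only at high density. Test that with spent medium or pairwise cultures.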